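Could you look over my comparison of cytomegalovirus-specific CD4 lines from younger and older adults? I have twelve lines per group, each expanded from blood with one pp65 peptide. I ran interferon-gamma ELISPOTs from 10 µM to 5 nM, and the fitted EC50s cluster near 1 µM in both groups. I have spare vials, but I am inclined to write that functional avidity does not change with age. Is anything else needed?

The EC50 of a polyclonal line reflects most of its responding cells and can miss a high-avidity minority. Those cells produce a shallow tail at low doses, much of which could lie below your 5 nM limit.

Thaw the spare vials and compare lines at matched expansion, checking that specific-cell frequencies are similar. Keep your upper doses and add 1, 0.1 and 0.01 nM. Start with duplicate wells of 30,000 cells and several peptide-free wells.

Decide beforehand to score each line by the lowest dose whose unsubtracted count reaches twice background, with about five extra spots and the preceding doses also positive. Compare the age groups by Mann–Whitney, tying any lines that remain positive at the bottom. Report EC50 second.

Before attributing a difference to avidity, confirm that backgrounds are alike and that the tails persist when plotted as a percentage of each line's maximum. Doubling a response can by itself halve the last positive dose.

This readout has limited validation, and you may find no tail, so rerun several lines before concluding either way.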